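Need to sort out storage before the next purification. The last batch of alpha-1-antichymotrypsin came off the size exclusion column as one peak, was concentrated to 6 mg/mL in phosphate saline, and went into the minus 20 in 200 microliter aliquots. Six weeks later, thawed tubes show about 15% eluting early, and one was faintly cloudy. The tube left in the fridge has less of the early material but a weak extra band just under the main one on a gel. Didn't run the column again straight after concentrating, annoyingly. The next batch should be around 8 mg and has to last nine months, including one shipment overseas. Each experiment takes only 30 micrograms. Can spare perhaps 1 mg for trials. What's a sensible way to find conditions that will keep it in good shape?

My best bet is 1 mg/mL in 20 mM HEPES, 150 mM NaCl and 10% sucrose, pH 7.4, snap frozen in 35 microliter single-use aliquots at minus 80.

Freezing probably caused the aggregation, since sodium phosphate acidifies as it freezes and minus 20 can leave a concentrated liquid phase. Concentrating may have contributed. The fridge band suggests reactive loop cleavage by a trace protease, which inactivates the inhibitor.

I'd spend the milligram like this:

- Use 150 micrograms for size exclusion before and after concentrating a small sample, plus a baseline gel and chymotrypsin titration. An early peak here implicates concentration.
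- Use 450 to compare PBS, HEPES saline and HEPES saline with sucrose, fresh and after one and three freeze-thaws, injecting about 20 micrograms on an analytical column.
- Use 100 for a week at room temperature with and without protease inhibitors. If they prevent the band, add an ion exchange step.
- Keep 300 for checks at one, three, six and nine months.

Aim for over 95% monomer and unchanged activity, since cleaved or latent protein can look monomeric. If freezing still causes damage, try 50% glycerol at minus 20.

Run the final column in HEPES saline, add sucrose and freeze the bulk that day in low-binding tubes. Ship on dry ice with tubes sealed in barrier bags, because carbon dioxide can acidify samples.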